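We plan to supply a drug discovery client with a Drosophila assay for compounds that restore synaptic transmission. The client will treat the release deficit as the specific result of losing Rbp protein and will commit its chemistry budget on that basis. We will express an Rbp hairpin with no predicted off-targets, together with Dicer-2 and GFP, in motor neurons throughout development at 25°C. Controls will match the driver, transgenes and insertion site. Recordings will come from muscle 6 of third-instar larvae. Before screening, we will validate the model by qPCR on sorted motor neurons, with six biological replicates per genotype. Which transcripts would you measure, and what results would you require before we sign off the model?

The obvious measurement is Rbp itself, normalized to stable references. That establishes knockdown, but the client needs the deficit to be attributable to Rbp alone.

Driver, insertion site, Dicer-2 and GFP are matched, so they are unlikely explanations. Sequence-based off-targeting is reduced by the hairpin design, and sorting limits dilution by other cells. What remains unmatched is that one genotype develops with an active hairpin and little Rbp. Its neurons could change expression of other release components, through compensation or secondary loss. Rbp qPCR would pass in either case, while compounds might be correcting the secondary defect.

The most relevant candidates are those whose loss would resemble the intended phenotype. Rbp works with Bruchpilot, RIM and Unc13A to couple Cacophony calcium channels to vesicles, and reducing any of these can lower release. Such changes are a risk rather than an established property of this line, but the same cDNA can test them cheaply.

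Normal transcripts would still not prove that Rbp protein is lost at the terminal or that its loss causes the deficit. Conversely, disturbed localization of its partners could be a real consequence of Rbp loss.

The panel should therefore be Rbp, using an amplicon outside the hairpin, plus brp, cac, Rim and unc-13A, normalized to RpL32 and a second reference verified as stable. Reasonable preset criteria are at least 70% Rbp reduction and 90% confidence intervals for each partner lying within 0.75 to 1.33 of control. A nonsignificant difference is insufficient, and six replicates may leave some intervals inconclusive. A clear partner change should block the claim of an isolated Rbp defect.

Sign-off should also require two checks beyond qPCR: loss of Rbp staining at muscle 6 terminals, and restoration of release by hairpin-resistant Rbp with UAS dosage matched. Knockdown and reduced release are likely, but confidence in specificity is only moderate until that rescue succeeds.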